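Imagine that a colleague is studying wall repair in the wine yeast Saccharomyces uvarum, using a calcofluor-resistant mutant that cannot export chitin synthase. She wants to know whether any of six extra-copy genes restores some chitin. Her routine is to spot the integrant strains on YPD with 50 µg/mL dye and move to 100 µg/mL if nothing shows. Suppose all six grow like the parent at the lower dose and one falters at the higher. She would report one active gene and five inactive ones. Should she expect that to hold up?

She cannot count on either half of that report. In Saccharomyces cerevisiae lacking Chs6, partly restored chitin can go unnoticed on YPD with 50 µg/mL calcofluor. There is also limited evidence that YPD with 100 µg/mL can inhibit a trafficking mutant whose chitin has not risen, possibly through unrelated defects. Her species could share either problem, so she needs to check.

The main addition is synthetic complete (SC) medium with 50 µg/mL calcofluor. It can uncover weak restoration in S. cerevisiae, for reasons that remain unsettled. If it works for her, she should expect weaker growth and not a blank spot.

She should prepare SC with 100 mL of 0.7 M KH2PO4, pH 7.0, per final litre to stop the dye precipitating. She should then compare YPD, buffered YPD and buffered SC at 0, 50 and 100 µg/mL. Each plate needs the six strains, the parent, wild type and a known weak suppressor if one exists. The dye-free plates show which strains are simply slow. For later work, she should try the lowest dose that separates a confirmed weak suppressor from the parent, staying with YPD if it succeeds and retesting old negatives if only SC does.

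Her claims concern chitin, and six strains are few enough to assay directly. She should grow them and the controls to saturation in YPD and heat 35–50 mg of cells in 500 µL of 6% KOH for 90 minutes at 95°C. The washed pellet goes into 100 µL of McIlvaine's buffer, pH 6.0, with 8 µL of 7 mg/mL chitinase, for 18 hours at 37°C. The dimethylaminobenzaldehyde reaction, read at 570 nm, gives the released N-acetylglucosamine, which she should express relative to wild type.

She should hold the report and credit a gene with restoring chitin only if its strain measures above the parent.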